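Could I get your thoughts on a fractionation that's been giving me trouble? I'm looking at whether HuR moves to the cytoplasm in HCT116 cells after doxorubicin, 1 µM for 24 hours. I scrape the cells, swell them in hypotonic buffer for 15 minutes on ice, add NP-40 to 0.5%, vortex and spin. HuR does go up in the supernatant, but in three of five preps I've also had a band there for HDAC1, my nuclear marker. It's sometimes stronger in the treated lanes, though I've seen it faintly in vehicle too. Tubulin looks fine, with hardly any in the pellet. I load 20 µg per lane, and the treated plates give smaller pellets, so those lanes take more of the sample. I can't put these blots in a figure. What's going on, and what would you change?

Most likely some nuclei are leaking during lysis. Fifteen minutes of swelling followed by 0.5% NP-40 and vortexing is fairly harsh, and HDAC1 has a soluble pool that escapes easily. The band in vehicle points to handling, with doxorubicin probably adding fragile, dying cells. Since HuR is mostly nuclear, a small leak could explain your whole increase.

I'd run a pilot on vehicle and treated cells with 0.05, 0.1 and 0.2% NP-40. Rinse off floaters, scrape gently, swell for 10 minutes, then add detergent and invert five times instead of vortexing. After one minute on ice, spin at 500 g for 5 minutes at 4°C. To avoid carrying over nuclei, take only the top two thirds and respin it at 16,000 g for 10 minutes. Choose the lowest concentration that still releases most of the tubulin.

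Probe for histone H3 alongside HDAC1. HDAC1 alone suggests leakage, while both together suggest carryover or apoptotic chromatin. Check cleaved PARP in whole lysate too, and if it's strong, try 6 to 12 hours or 0.2 to 0.5 µM doxorubicin.

The smaller pellets probably reflect arrest and some death. Equal protein loading is reasonable, but a fixed buffer volume gives those samples more detergent per cell, so scale it to about ten pellet volumes. Run input, cytoplasm and nuclei at known cell equivalents, and calculate the cytoplasmic percentage of both HuR and HDAC1. You want HuR to rise while HDAC1 stays near background.

If leakage persists, switch to digitonin, starting around 25 to 50 µg/mL in isotonic buffer for 5 to 10 minutes on ice, which largely spares the nuclear envelope. Either way, add HuR immunofluorescence to the figure, since it avoids lysis and lets you exclude apoptotic cells. Co-stain for HDAC1 at each dose and time you use, because the treatment itself might release nuclear proteins before you lyse the cells. If both move, you can't call that shift specific to HuR.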